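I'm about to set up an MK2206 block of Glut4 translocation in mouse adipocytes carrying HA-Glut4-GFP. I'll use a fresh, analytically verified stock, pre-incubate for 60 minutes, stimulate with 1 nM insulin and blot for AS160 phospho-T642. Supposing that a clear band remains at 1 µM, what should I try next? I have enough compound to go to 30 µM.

Most people would blame degraded inhibitor, but your verified fresh stock answers that.

What catches my eye is that you would be treating something still detectable as something still working. A trace can persist when the more demanding outcome is already lost. Bacteria with damaging edits in essential genes still appear in early sequencing, probably because spare enzyme buys them time, and so their mutations get scored as tolerated. Your band could flatter the cells in a comparable way, leading you to discard an effective dose for a less selective one.

Try measuring translocation next. At 1 µM, MK2206 can remove the entire Glut4 response while leaving substantial T642 phosphorylation. We don't know why, and other labs' findings are mixed, so see whether it holds for you. Stain surface HA on unpermeabilized cells, with and without insulin, using vehicle and half-log doses from 0.01 to 10 µM. Keep the lowest dose that removes at least 90% of the insulin-induced rise in HA/GFP, whatever the band does. Then test for full rescue by inhibitor-resistant Akt2-W80A. Its resistance is established only up to 1 µM, so a failed rescue above that could mean either an inhibited mutant or off-target effects.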